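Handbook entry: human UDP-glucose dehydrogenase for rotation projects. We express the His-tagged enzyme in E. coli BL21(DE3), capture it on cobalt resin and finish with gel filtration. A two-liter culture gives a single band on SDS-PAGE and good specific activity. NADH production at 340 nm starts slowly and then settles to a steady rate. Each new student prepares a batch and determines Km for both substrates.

Such traces arise because the enzyme carries UDP-4-keto-xylose from E. coli. This inhibitor causes the lag, inflates Km, and survives salt, dialysis and gel filtration.

1. Before elution, wash the column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, to release it.
2. Continue until the 260 nm peak passes, because partial washing leaves inhibitor behind.
3. Elute, then dialyze away imidazole, which disturbs UV readings.
4. Boil and centrifuge a concentrated aliquot to free any remaining nucleotide. Proceed only when supernatant A262 is near zero and unboiled enzyme shows no lag.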